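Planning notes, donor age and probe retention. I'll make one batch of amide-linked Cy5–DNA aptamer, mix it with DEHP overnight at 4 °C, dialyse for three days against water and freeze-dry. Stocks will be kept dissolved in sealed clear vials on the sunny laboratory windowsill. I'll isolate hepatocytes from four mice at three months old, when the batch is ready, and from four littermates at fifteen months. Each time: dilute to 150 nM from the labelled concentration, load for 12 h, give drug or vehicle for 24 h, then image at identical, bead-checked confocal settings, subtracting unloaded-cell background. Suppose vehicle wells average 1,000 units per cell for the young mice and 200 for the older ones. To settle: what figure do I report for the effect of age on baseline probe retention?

Let's draw the timeline. Because the mice are littermates, we image the young group with fresh probe and the older group twelve months later. Going from 1,000 to 200 looks like an 80% fall, but the probe has aged along with the mice.

Could storage explain that much? We would need the stock to lose four fifths of its effective fluorescence. For dark, frozen aliquots that would be unlikely, but ours spend a year dissolved in clear vials in sunlight. Cy5 photo-oxidises readily, so a loss that large or larger is entirely plausible, and the DNA may deteriorate too.

Do our controls rescue us? The beads check the microscope, and unloaded cells correct for autofluorescence. Neither checks the probe, and diluting from the labelled concentration simply assumes it is intact.

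So we have no age effect to report. The 80% drop most likely reflects mainly bleached probe, and we cannot recover the size or direction of any biological difference. We should make fresh probe, store dark aliquots at −80 °C, check its fluorescence and integrity, and compare three-month and fifteen-month mice side by side.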